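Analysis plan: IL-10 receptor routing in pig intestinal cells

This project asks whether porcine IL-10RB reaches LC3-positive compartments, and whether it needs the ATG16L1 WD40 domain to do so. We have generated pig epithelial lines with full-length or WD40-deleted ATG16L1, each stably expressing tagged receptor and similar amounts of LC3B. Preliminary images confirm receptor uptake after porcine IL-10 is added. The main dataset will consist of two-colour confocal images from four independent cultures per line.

The overlap in a snapshot reflects both how often receptors arrive and how long they stay. IL-10RB probably stays only briefly, so cytokine alone could make the genotypes look equally negative.

Our primary comparison will therefore use cells pretreated with bafilomycin A1. Although this drug prevents V-ATPase-driven LC3 lipidation, another WD40-dependent event, it is expected to uncover IL-10RB overlap. We will begin with 100 nM for two hours, add 50 ng/ml IL-10 in its continued presence, and fix after 30 minutes in methanol at −20°C for five minutes.

The outcome will be LC3-positive receptor vesicles divided by total receptor vesicles per cell, averaged by culture. Totals will be reported separately because WD40 loss can reduce them. Drug-only samples and shifted-channel scoring will address overlap with accumulated autophagosomes.

Existing evidence is sparse and may not transfer to pig cells. A separate pilot will identify the shortest exposure that distinguishes our lines, and failure to find one will be reported as inconclusive. We will not infer lipidation of the receptor's own membrane.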